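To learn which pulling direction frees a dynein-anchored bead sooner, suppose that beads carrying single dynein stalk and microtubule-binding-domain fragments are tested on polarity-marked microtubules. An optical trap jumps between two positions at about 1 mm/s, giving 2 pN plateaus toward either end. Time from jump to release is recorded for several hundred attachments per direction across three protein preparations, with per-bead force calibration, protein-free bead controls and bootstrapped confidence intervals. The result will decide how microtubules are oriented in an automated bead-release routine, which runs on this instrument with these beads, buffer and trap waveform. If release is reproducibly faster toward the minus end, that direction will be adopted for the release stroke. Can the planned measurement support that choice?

The first thing to check is the jump, because 1 mm/s is fast at this scale. For a bead around a micrometre across in water, drag at that speed would be about 9 pN, although a tethered bead need not move as fast as the trap. A jump of a few hundred nanometres takes a few tenths of a millisecond, similar to the bead's relaxation time at typical trap stiffness. The bond could therefore experience a brief load different from the 2 pN plateau, and some releases might reflect that transient. The bead's radius also acts as a lever, so the force on the stalk need not equal the axial trap force.

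Those effects would matter if you wanted the intrinsic detachment rate at a constant 2 pN. Your decision, however, is which direction frees the bead sooner with this instrument, these beads, this buffer and this waveform. Any transient or lever effect in the measurement will also act in the routine, so it is part of the performance you want to compare. Time from jump to release captures it directly.

Could something else produce a false ranking? Polarity marking establishes direction, per-bead calibration accounts for differences in trap stiffness, and protein-free controls test for nonspecific sticking. For roughly exponential lifetimes, 300 events per direction give about 6% uncertainty on each mean and 8% on their ratio. Variation between beads will widen that somewhat, but reproducibility across three preparations guards against an odd bead or batch driving the result. Releases too fast to resolve in both directions would hide a difference rather than create one.

The measurement can support your choice, so go ahead as planned. If release is reproducibly faster toward the minus end, adopt that direction for the release stroke.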